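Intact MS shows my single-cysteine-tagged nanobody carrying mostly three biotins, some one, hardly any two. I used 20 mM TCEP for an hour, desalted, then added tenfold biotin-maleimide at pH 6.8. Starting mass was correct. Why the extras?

You have almost certainly reduced the nanobody's internal disulfide. The tag takes one biotin, and opening the disulfide exposes two more cysteines together, giving one or three but hardly ever two. Lysine labelling would give a continuous ladder and is slow at pH 6.8. An hour in 20 mM TCEP is far more than an exposed tag needs.

Start with fresh protein at around 50 µM and use two equivalents of TCEP for 20 to 30 minutes at room temperature. Make sure the stock is neutralised, since TCEP hydrochloride at 20 mM can overwhelm PBS and help unfold the protein. Desalt into pH 6.8 buffer with 1 mM EDTA, immediately add three to five equivalents of biotin-maleimide for 30 to 60 minutes, then quench with cysteine and desalt again.

If you can, first compare one, two and five equivalents of TCEP on small aliquots by MS, and choose the lowest that gives mainly one biotin. Unlabelled protein or dimer suggests too little reduction. Include a no-TCEP sample, because if your correct starting mass was an uncapped monomer measured without reductant, the tag is already free and you can skip reduction.

If triple labelling persists, reduce on ice or try the milder 2-mercaptoethylamine. Keep the current batch out of quantitative binding work, since its core disulfide cannot reform.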